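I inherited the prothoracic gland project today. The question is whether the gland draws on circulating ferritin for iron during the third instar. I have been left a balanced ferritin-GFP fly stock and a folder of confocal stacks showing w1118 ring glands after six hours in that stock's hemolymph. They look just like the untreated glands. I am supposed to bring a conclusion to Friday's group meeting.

Reporting "no iron from ferritin" would mistake missing label for missing delivery. Ferritin-GFP has roughly one tag per thousand iron atoms, against transferrin's one per atom, and the tag may block binding. Neither explanation is proven.

I'll culture AGBE-knockdown glands, which lack usable iron but traffic normally, in hemolymph for 24–48 hours. Arriving iron should lower their red heme-precursor fluorescence and Alas transcript relative to medium alone. I'll provisionally credit ferritin if iron-fed donors rescue, chelator-fed donors don't, validated transferrin-1 knockdown leaves rescue intact, and ferric ammonium citrate cannot substitute.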